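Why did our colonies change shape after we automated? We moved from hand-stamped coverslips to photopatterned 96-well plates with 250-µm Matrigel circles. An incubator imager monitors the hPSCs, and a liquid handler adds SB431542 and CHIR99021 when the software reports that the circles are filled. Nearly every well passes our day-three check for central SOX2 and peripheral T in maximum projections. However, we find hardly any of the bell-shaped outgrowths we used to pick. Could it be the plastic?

Check the dosing trigger before changing plates. It waits for confluence, and islands that are full at induction mostly develop into domes. Your diameter is within the 200–350 µm range for central protrusions, well below the 500–700 µm range that gives doughnuts.

Your quality check misses this because confinement usually produces central SOX2 and peripheral T even in crowded colonies. A maximum projection also discards height, so domes and bells can both pass. I would reprogram the run as follows.

1. Seed aggregates, feed the next morning, and image that afternoon. If your dispenser requires single cells, calibrate that seeding separately.
2. Have the software calculate cell-covered area divided by island area for each circle. Whole-well confluence is misleading because it includes the nonadhesive background.
3. Trigger dosing when most circles are at least about 50% covered and still contain bare matrix. This is the essential change. Flag wells that are already full, and repeat them with fewer cells.
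4. Dispense 10 µM SB431542 and 3 µM CHIR99021, and exchange the medium daily over three days. Center and edge should segregate on day two, with vertical growth during day three.
5. Collect confocal stacks and reslice them into side views. Score a localized outgrowth on a flat base as a protrusion and an edge-to-edge curve as a dome. Store the marker result in its own column.
6. If you are making organoids, release protruding colonies gently without enzymes and keep each in its own low-attachment well with 20 ng/mL bFGF for six days.

There is no established optimum for the trigger, as the density effect is mostly a qualitative finding, chiefly from one cell line. Devote a plate to triggers near 50%, 70% and 90%, keeping your present setting as the confluent control. Select the setting by how often colonies protrude and how tall they are on day three.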